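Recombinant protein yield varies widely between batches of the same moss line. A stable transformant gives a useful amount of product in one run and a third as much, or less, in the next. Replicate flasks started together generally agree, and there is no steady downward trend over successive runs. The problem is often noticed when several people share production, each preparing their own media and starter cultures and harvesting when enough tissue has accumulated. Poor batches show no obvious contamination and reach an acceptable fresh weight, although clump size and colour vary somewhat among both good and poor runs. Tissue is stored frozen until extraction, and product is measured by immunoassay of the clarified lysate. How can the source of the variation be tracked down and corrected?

The likeliest sources are differences between operators in medium, starter history and harvest age. These can give very different yields at the same fresh weight, and colour and clump size are poor guides. Agreement between replicates and the lack of decline argue against an unstable line. Compare recipes, particularly sugar, ammonium and pH. With the actin5 promoter, and possibly others, 1% glucose or sucrose can remove most of the product over two to three weeks, even when early harvests look normal.

Exclude sample handling first, because it is quickest. Have one person extract retained good and poor tissue together and assay it on one plate, with two dilutions and a spiked control. If the gap disappears, standardise extraction and assay. If it disappears only after normalising to soluble protein, check water content and grinding.

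Otherwise, cross starters and media from two operators, sampling at days 7, 10 and 14 and at the latest harvest age in use. If either medium contains sugar, include it without. Score caulonema microscopically by its oblique cross walls and sparse chloroplasts, as a check on consistency rather than a predictor of yield. Whether yield follows starter, medium or age shows what needs controlling. If none does, check light and temperature at each shaker position.

Meanwhile, adopt shared sugar-free medium stocks, weekly blending, a fixed inoculum by dry weight and a fixed harvest day, initially day 7 and then the measured product peak. If starters remain uneven in differentiation, test 5 mM ammonium tartrate. Keep a starter micrograph with each batch record, and include an aliquot of one reference lysate in every assay.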